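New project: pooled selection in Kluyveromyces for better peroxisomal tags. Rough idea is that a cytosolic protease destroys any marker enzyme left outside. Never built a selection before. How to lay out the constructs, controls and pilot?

I'd build the marker with an N-terminal cap, a TEV site that exposes a destabilising residue when cut, a flexible lysine-containing spacer, the enzyme, and finally the tag library at the extreme C terminus. The degron matters because cleavage alone rarely inactivates an enzyme. Integrate one copy at a fixed locus under a modest promoter, ideally in a ku80 deletion strain, since Kluyveromyces readily integrates DNA randomly. Integrate inducible TEV protease separately, anchored to the cytosolic face of the ER, since free protease may ride into peroxisomes on its substrate and cut there.

First establish that the marker supports growth from inside peroxisomes, since its substrates and products must cross the membrane. His3 is worth trying because 3-aminotriazole tunes stringency, with Ura3 as an alternative. If neither works, sort cells using a fluorescent marker with the same degron.

Pilot strong, weak and absent tags across a grid of inducer and inhibitor concentrations. Include inactive protease and an uncleavable site, which should both rescue the untagged marker, and a pex5 deletion, which should abolish the strong tag's advantage. Judge by growth, because any cutting after import can make different tags look alike on blots. To check the ranking, use monomeric RFP as the cap: it stays cytosolic if cut off before import and is punctate if import came first.

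Then mix strong into weak at 1:100 and confirm enrichment over 10 to 15 generations. For the library, keep at least 100 cells per variant at every bottleneck, and sequence the input and replicate cultures with and without selection. Reclone winners into fresh cells, because protease loss is the easiest way to cheat.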